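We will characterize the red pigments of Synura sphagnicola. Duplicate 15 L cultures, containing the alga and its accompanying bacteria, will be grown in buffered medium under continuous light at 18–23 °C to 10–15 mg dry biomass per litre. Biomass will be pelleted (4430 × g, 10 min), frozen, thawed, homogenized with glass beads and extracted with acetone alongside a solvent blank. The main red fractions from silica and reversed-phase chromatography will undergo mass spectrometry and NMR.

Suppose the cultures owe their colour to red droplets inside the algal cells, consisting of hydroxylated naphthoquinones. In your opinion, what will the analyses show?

The straightforward expectation is that the main red fractions will contain the hydroxylated naphthoquinones from the droplets. Freezing, thawing and bead homogenization will break the cells, and acetone should dissolve these pigments. Each culture will provide 150–225 mg of dry biomass, so a pigment content of roughly 1%, for illustration, would give about 2 mg before purification losses, enough for mass spectrometry and sensitive NMR.

The accompanying bacteria will also be pelleted, and a solvent blank cannot reveal their contribution. Could they be the source of the isolated pigments? They would have to supply red material in amounts rivalling that in the alga. Here, however, the cultures owe their colour to droplets inside the algal cells, and bacteria are usually a minor share of the biomass in a healthy, light-grown algal culture. Their ordinary respiratory quinones are yellowish, much more lipophilic and readily separated by chromatography. Bacterial material is therefore very unlikely to account for a main red fraction.

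The straightforward expectation holds. Mass spectrometry should give formulas consistent with oxygen-rich naphthoquinones. NMR should show a substituted aromatic framework, quinone carbonyls at roughly 180–190 ppm (lower if tautomerism averages them) and, where hydroxyls lie peri to carbonyls, hydrogen-bonded protons near 12–13 ppm. Both cultures should yield the alga's hydroxylated naphthoquinones as their main red pigments, with none in the blank.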